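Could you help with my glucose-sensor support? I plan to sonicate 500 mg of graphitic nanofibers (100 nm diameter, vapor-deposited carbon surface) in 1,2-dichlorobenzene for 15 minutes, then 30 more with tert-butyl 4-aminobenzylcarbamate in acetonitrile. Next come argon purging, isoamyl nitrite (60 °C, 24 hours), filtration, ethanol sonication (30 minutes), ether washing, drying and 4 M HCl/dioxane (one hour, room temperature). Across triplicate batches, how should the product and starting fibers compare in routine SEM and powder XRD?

The detail that matters is the 100 nm diameter, because your chemistry reaches only the exposed carbon. Isoamyl nitrite converts the aniline into a diazonium species, the resulting aryl radicals attach to the surface, and HCl removes the Boc group to leave benzylammonium chloride groups. That layer should be roughly one to a few nanometres thick, well within the spread of fiber diameters.

Could the sonication, heat and acid damage the fibers themselves? Changing their bulk structure would take oxidative etching, intercalation or prolonged, intense mechanical treatment. HCl in dioxane is non-oxidising, 60 °C is mild for graphitic carbon, and the radicals react before they can reach the interior. Your 75 minutes of sonication may loosen bundles and snap some long fibers, but a shorter fiber retains its diameter and layer stacking.

The product and starting material should therefore look essentially the same in all three batches. SEM should show intact fibers of about 100 nm, perhaps packed differently after filtration, with no clearly resolved coating. XRD should retain the graphitic (002) reflection near 26° 2θ with Cu Kα radiation, corresponding to about 0.34 nm spacing, with little change in position or width and no new crystalline phase.

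That agreement would show that the support survived. To demonstrate the grafting itself, use nitrogen XPS, thermogravimetry or a Kaiser test for amines.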